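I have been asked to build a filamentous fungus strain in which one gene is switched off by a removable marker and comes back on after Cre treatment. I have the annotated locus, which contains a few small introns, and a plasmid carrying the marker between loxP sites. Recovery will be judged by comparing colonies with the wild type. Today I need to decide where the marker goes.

Recovered colonies arise when Cre removes the marker and leaves one loxP behind, so I will really be measuring a scarred allele. Splicing ought to discard an intronic scar, yet in a short fungal intron it can markedly weaken the gene even with every splice signal retained. I will therefore insert about 7 bp before the start codon, deleting nothing and adding no start codon. The cassette can still block expression there, while the scar may barely matter. Support is thin and reports vary, so I will compare PCR-confirmed excisants with wild type for timing and strength of recovery.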